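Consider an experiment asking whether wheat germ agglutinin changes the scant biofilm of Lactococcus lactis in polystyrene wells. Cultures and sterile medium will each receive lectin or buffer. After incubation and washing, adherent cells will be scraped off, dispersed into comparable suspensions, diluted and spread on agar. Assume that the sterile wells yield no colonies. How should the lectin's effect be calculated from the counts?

A hasty analysis might reject the zero background merely because a lectin is being tested on a scant biofilm. That worry belongs to crystal violet assays. With PLL lectins and Photorhabdus laumondii TT01, sterile protein wells retain more dye than the matching cultures, and subtracting them gives negative biofilm.

Here, follow how the signal arises. A well releases N colony-forming units into a volume V. A portion is diluted by a factor D, and a volume v is spread. The expected colony count is C = N × v / (V × D), so N = C × D × V / v.

Any background must enter this expression as something able to grow on agar. Retained dye has no term in it, and lectin left on the plastic cannot found a colony. Contaminating organisms could contribute, but colony-free sterile wells give no sign of them. The background estimate is thus zero, and the corrected value is N − 0 = N.

Take the background as zero, calculate N for every well, and compare lectin with buffer across replicate cultures.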